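How far can you trust the word "specific"? In worms, a gene placed under a germline promoter, a switch meant for reproductive cells, can also come on in the gut. Possibly the gene's own introns carry instructions that intestinal cells can read.

Immunologists count T cells that recognise a peptide by their interferon-gamma production. After a day's stimulation, however, those cells have prompted bystanders to make it too, and the count swells. Both labels cover more cells than their reputations suggest.

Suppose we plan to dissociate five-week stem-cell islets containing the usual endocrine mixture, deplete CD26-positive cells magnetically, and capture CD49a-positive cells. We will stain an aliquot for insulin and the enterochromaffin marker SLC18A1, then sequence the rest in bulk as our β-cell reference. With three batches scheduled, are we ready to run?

We too are letting a marker rule define a population, and anything else that satisfies it gets counted in. CD49a is our promoter or interferon. Our bystanders can be δ cells, possibly because they carry CD49a. Neither antibody would identify them, and their transcripts would enter the β reference.

So change the panel first. Somatostatin-producing δ cells can follow β cells through this sort, reaching about a sixth of the fraction, though laboratories differ and you must measure your own. Pair insulin with somatostatin, add DAPI, plate sparsely, and score several hundred cells per batch. Report insulin-only and somatostatin-only cells as shares of all nuclei.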